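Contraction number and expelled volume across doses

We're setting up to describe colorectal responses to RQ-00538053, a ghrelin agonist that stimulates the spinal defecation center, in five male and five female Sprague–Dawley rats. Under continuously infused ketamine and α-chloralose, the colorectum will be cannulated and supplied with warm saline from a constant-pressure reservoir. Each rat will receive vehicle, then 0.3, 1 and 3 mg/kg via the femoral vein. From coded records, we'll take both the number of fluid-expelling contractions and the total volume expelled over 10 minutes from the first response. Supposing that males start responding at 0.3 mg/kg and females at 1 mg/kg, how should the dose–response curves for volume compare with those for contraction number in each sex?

Total expelled volume equals the number of expelling contractions multiplied by their mean volume. The two curves can therefore diverge only if the volume per contraction changes substantially with dose or over the session.

One possible cause is that later, higher doses act on a colorectum that has already been emptying. In a segment filled only once, volume could level off or fall despite stronger drive. Here, however, the constant-pressure reservoir replaces expelled saline, so each dose meets approximately the same filling conditions. Refilling would have to be slow relative to the gap between contractions to cancel the gain in number, which is unlikely with an open cannula and propulsive contractions roughly tens of seconds or more apart. Slightly incomplete refilling, or stronger contractions, could bend the top of the curve without reversing it.

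Another difference is that males are usually larger and may expel more per contraction. This affects absolute volumes between sexes, but it is an approximately constant factor within each rat and should not shift the threshold. Likewise, starting the window at the first response could favour a spontaneous contraction at ineffective doses, but both measures share that window and count the same events. A fixed ten-minute window serves for injections that produce no response.

The volume curves should thus broadly parallel the contraction-number curves in each sex. In males, both should rise above vehicle at 0.3 mg/kg and increase further or plateau at higher doses. In females, both should stay near vehicle at 0.3 mg/kg and rise from 1 mg/kg. The two measures should show the same rightward shift in females, although exact proportionality and equal maxima between sexes are not required.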